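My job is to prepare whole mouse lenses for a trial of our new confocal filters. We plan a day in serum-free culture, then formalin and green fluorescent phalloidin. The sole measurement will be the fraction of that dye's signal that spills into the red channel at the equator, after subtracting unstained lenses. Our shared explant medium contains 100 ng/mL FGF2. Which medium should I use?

I'd be taking a dose meant to induce differentiation and using it simply to keep tissue. That misleads when the surplus signal changes the property being measured. In a study of fiber shape it would matter, since intact lenses need only about 1 ng/mL, and even 5–25 ng/mL suppresses protrusions and compresses the tips.

My lenses may well change in that way. But the fraction I'm measuring depends on the dye's emission spectrum, the filters and the detectors. Rearranging actin moves the dye around without altering how its light divides between two channels, and I won't be drawing any conclusion about the cells.

I'll use the shared medium as it is for stained and unstained lenses, fix and stain as usual, and calculate the ratio from unsaturated images.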